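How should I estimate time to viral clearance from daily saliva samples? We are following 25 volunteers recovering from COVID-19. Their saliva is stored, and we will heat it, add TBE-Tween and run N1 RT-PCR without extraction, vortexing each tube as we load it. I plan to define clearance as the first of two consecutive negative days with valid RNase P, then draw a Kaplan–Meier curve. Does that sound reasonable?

Fix the loading before you fit the curve. Vortexing at that point suspends material that can delay amplification by several cycles. Late in infection, when Ct is already near the cutoff, this can create false negatives and make clearance look early.

Do all your mixing when the buffer goes in. Let the tubes sit upright at room temperature for a minimum of five minutes, and load from the liquid above the deposit. Any tube that gets shaken needs another wait.

Your RNase P rule won't protect the endpoint, because even a settled sample can amplify that control normally and lose N1. For the negatives that define clearance, test a separately spiked aliquot. If the spike fails, extract RNA from retained saliva before counting that day as negative. Further dilution or heating is not a dependable rescue.

Experience with settling is mixed between labs. Before thawing your series, add inactivated virus to a few dozen unpooled negative salivas, process them, and compare replicate Ct values and detection from vortexed and rested portions.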